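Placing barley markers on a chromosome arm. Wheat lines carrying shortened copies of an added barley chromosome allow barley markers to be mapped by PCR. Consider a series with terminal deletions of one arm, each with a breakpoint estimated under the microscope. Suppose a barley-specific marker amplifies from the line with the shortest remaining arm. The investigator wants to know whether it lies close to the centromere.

One positive line gives only a provisional answer. In Chinese Spring wheat, the apparently terminal deletion 4AL-13 retains near-tip sequence, and microscope estimates misorder several other breakpoints on that arm. How often barley stocks behave similarly is not established. True terminal deletions are nested: whatever survives a large deletion survives every smaller one. Score many markers across the series, with intact-chromosome, chromosome-absent and arm-specific controls, and order the breaks to fit. Where one line persistently violates nesting, place the affected markers from the others. Assign a proximal position only when all the more distally broken lines agree.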